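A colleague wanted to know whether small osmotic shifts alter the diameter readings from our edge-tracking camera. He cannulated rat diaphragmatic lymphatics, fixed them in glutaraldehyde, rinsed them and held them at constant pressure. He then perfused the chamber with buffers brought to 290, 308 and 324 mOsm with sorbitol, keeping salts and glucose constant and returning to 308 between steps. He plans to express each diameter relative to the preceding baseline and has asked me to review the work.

Sorbitol causes trouble when the readout depends on spontaneous contractions. In living rat diaphragm lymphatics it lowers frequency even at constant osmolarity, so a graded series mixes the effect of the compound with the osmotic effect. That experiment calls for mannitol, a short validated exposure and a glucose level that does not suppress pumping.

These vessels were fixed before they met any test buffer. They have no pacemaking or active tone for sorbitol to depress, and the question concerns the diameter reported for an inactive wall. Sorbitol is a reasonable way to set the osmolarity, and I see no reason to repeat the work with another solute.

He should go ahead with his analysis. For each step, he can divide the settled diameter by the preceding value at 308 mOsm, then summarize those ratios with a confidence interval, treating the vessel as the unit of replication. The returns to 308 mOsm will reveal any drift in focus or pressure. His conclusion should be stated for fixed vessels on this imaging setup.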